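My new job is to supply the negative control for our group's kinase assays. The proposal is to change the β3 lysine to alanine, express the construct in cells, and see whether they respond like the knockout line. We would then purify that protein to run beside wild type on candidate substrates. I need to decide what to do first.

Resembling the knockout would not show that the protein is inactive. In a divergent T. brucei DYRK, this very substitution gives a dominant, knockout-like response while sparing about half the in vitro activity, and several far less active mutants show no dominance. I therefore need a direct measurement for ours. I will assay mutant, wild type and mock purification together, with enzyme matched by blot, our usual ATP and linear rates. If wild type is strong and the mutant sits near mock, I will distribute it. Otherwise, I will remake it and test it beside catalytic-aspartate and activation-loop alternatives.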